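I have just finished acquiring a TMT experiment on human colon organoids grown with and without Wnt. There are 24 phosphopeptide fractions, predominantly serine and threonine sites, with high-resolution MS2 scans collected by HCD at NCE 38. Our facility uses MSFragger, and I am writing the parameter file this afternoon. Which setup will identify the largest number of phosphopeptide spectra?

Most phosphates break off during HCD at this energy, leaving little evidence for intact forms. Specify phosphate solely through labile offsets, even for multiply modified peptides: 0, 79.96633, 159.93266 and 239.89899 on STY. Add delta mass localization with a −18.01056 fragment remainder, and leave site placement to PTMProphet in lability mode. This should comfortably outperform ordinary variable phosphorylation. It should also edge past a hybrid of the two by a few percent for your TMT samples, versus around 15% for unlabeled ones. Hybrid searching only becomes competitive down near NCE 25.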